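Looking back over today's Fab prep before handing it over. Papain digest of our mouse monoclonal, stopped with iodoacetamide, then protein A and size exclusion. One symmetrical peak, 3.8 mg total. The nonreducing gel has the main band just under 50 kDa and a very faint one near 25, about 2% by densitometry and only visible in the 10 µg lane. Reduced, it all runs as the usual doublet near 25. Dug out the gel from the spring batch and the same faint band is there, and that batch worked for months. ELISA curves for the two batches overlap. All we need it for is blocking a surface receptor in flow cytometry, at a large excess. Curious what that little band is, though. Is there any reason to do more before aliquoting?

No, go ahead and aliquot it. You have a single symmetrical peak, the expected gel pattern and binding that matches a batch which worked for months with the same faint band.

That band is most likely light chain and the heavy chain Fd fragment from a small fraction of Fab lacking its interchain disulfide. The reductant used to activate papain opens some of those bonds, and iodoacetamide then caps them permanently. The chains stay together noncovalently in solution, so they elute with the rest of the Fab and normally bind just as well. They only come apart in SDS, where each runs near 25 kDa. Even if that 2% were inactive, you wouldn't notice it when blocking at a large excess.

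Store it as you did the spring batch, in aliquots sized to avoid repeated thawing. In the handover note, give the concentration, buffer and previous working dilution, and mention that the faint band appears in both batches so the next person doesn't wonder about it.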